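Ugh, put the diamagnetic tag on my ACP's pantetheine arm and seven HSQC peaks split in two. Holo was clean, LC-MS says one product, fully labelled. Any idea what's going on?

My best bet is that the tagged arm has two long-lived states, which would have the same mass. If you used ATSL, the acetyl analogue of MTSL, that small change in head group can restrict the arm. It probably docks on the protein in two ways, perhaps with different acetyl orientations, though that explanation is unproven. The seven should then cluster around the modified serine and the pocket, just where PREs are most informative.

For PREs, I'd make the reference from the MTSL sample itself, since reduction adds only one hydrogen and should barely alter the arm. Collect all paramagnetic data first, then add five equivalents of pH-matched ascorbate and leave for about two hours at 25 °C, until peaks stop recovering. Single peaks close to holo would give you a usable reference and point to the diamagnetic tag as the cause.

The next candidate is tag loss since the LC-MS, because traces of DTT or TCEP will cleave a disulfide linkage. Alternatively, if your tag is a maleimide or a racemic reagent, you may simply have two diastereomers, and switching to an achiral methanethiosulfonate would remove them.

Overlay your split spectrum on holo. If one member of every pair lands exactly on holo, rerun the mass on material from the NMR tube, without reductant, since an exposed tag can also look like holo. Finding untagged protein or disulfide dimer means you should reduce, desalt thoroughly and relabel in fresh buffer.

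If the mass is still right, you can record HSQCs about 10 °C above and below your usual temperature, then return to it. A reversible change in populations, or merging on warming, supports exchange. ZZ exchange cross peaks at mixing times of about 100 to 500 ms would confirm it, although very slow exchange won't show up.

If your protein won't tolerate ascorbate, work at a temperature that gives single peaks close to holo, or sum both volumes for each pair and use volumes for the paramagnetic spectrum too. Picking only one component will inflate your para/dia ratios. Treat the results as qualitative, since the two tags may hold the arm differently from each other and from its natural cargo. Failing that, leave those seven out.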